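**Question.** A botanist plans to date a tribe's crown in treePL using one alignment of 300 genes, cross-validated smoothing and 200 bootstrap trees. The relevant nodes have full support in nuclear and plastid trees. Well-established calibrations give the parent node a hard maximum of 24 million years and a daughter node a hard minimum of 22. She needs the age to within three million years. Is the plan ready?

**Model answer.** Uncertain relationships are the obvious concern, but both genomes support the nodes involved.

Her replicates do all reuse one alignment, and an interval cannot include the effect of a choice held constant. That matters when the estimate has room to move. With one distant calibration, different alignments or sample filters can greatly change a crown age on the same backbone, and the spread across them must be reported.

Here the crown must be younger than its parent and older than its daughter. It therefore lies between 22 and 24 million years whatever the branch lengths, a window narrower than she requires.

The plan is ready. She should run it and report the age and bootstrap interval, stating the calibrations that bound them.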